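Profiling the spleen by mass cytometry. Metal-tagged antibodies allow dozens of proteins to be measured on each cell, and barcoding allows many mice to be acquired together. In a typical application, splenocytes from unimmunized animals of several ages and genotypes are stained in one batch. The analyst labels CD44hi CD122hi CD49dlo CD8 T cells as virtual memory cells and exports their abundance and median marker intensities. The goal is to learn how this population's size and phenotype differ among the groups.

A population defined by these markers is a mixture on any instrument. Alongside Ly49− virtual memory cells (TVM), it includes enough Ly49+ CD8 regulatory T cells to shift both counts and medians. The Tregs are most abundant at about 10–12 months, whereas TVM increase into old age. TVM also depend on T-bet, which the Tregs seem able to do without. Barcoding reduces technical variation, but it cannot remove these differences in composition, and a change in composition can look like a change in protein expression.

The decisive step is panel design. Assign anti-Ly49C/F/I/H, clone 14B11, its own metal. On these cells it mostly reports Ly49F, and antibodies to Ly49A and Ly49G2 will catch some cells that it misses. Include intracellular Helios, since Foxp3 does not mark this regulatory population.

After debarcoding, identify live, single CD3+ CD8β+ cells. Narrow them to CD44hi and then to CD122hi CD49dlo. Divide the result by Ly49, judging background from naive CD8 cells and positive signal from NK cells.

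Next, determine the Ly49+ proportion, f, for each mouse, and calculate:

TVM frequency = conventional gate frequency × (1 − f).

Use the splenocyte count to convert both subsets to cells per spleen, and export their marker intensities separately. In mutants, look for a CD122 shift that could move cells across the gate boundary. Allow extra animals beyond 20 months of age. Describe the Ly49+ subset as Treg-enriched, since its Helios− members remain unclassified. Archived files without Ly49 can describe only the mixture.

These distinctions were drawn in C57BL/6 spleen with genes deleted in mature T cells, and support from other laboratories is mixed. Test them in a pilot run by confirming that Helios concentrates in the Ly49+ subset and seeing how f varies among your groups.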